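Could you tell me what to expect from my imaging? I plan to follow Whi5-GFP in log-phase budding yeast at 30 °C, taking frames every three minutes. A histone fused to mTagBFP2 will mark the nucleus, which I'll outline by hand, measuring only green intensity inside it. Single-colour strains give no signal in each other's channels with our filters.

**Reply:** Bleed-through is the usual worry, but your single-colour strains dispose of it.

Your design does resemble a risky one, because a label can alter its carrier's contacts and whereabouts. Many mTagBFP2 fusions in this yeast intermittently show false plasma membrane signal, for unknown reasons. To mislead you, though, that signal must be read as evidence of where a protein goes. Your blue fusion is only an internal landmark, and you ignore the cell surface. That is an appropriate use for mTagBFP2.

Go ahead with this strain. Outline each nucleus, subtract background and plot its green intensity over time. Expect Whi5 to enter the nucleus late in mitosis, remain through early G1, and leave before the bud emerges.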